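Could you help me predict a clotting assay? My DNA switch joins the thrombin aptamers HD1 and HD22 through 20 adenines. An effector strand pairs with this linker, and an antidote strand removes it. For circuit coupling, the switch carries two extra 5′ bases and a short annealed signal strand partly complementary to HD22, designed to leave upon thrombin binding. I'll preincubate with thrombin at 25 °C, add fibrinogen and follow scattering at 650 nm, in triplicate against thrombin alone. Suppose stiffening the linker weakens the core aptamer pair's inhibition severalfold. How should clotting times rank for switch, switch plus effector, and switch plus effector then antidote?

The ranking depends on how well the two aptamers cooperate. HD1 blocks exosite I, where fibrinogen docks, while HD22 binds exosite II and holds HD1 nearby. A flexible linker allows both contacts. The effector turns it into a stiff duplex roughly 7 nm long, which on your assumption weakens inhibition severalfold, and the antidote should restore flexibility.

Your circuit additions could interfere, since flanking bases can affect quadruplex folding and the signal strand competes with the folded form of HD22. To erase the switching, though, they would have to disable one aptamer almost completely. Two terminal bases leave the quadruplex sequences intact and are more likely to shift affinity modestly. The signal strand is short and only partly complementary, and once HD1 binds, thrombin sits at high local concentration beside HD22, favouring the strand's release. It may cost some affinity or slow binding, but it is present in all three conditions and is unlikely to reverse their order.

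Dose could also hide the difference. If the switch is far above both the thrombin concentration and the dissociation constant of the stiffened form, both states will inhibit strongly. That would compress the contrast without inverting it, and a brief titration will locate a useful concentration.

I expect the switch alone to clot slowest, the switch with effector then antidote to be about the same or slightly faster, and the switch with effector to clot fastest of the three. That last condition should still lag behind thrombin alone, because stiffening leaves the individual aptamers able to bind. Give the antidote a modest excess over effector and time to act before adding fibrinogen, since incomplete removal would leave recovery a little short. The severalfold change in inhibition need not produce the same fold change in clotting time.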